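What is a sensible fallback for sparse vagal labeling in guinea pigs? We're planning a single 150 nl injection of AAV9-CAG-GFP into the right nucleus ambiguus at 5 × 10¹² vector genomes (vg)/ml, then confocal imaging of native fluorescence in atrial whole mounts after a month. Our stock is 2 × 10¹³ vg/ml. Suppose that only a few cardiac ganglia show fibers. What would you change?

Before turning anything up, notice that you read the signal in one organ while any extra dose lands in another, which the animal needs from minute to minute. Dimness at the far end tells you nothing about the margin left at the injection site. Nor does a good first week, if the damage takes longer to surface.

In your case the temptation will be neat stock, and it would land in the ventrolateral medulla. Mouse tracing work describes sudden toxicity from AAV there after two to three weeks, with no identified cause. Guinea pigs may or may not share it, but you could trade sparse fibers for animals that never reach imaging. Even your starting dose exceeds what mice need.

I'd change detection and coverage. First section some atria, immunostain for GFP and PGP9.5, and quench with 0.1% Sudan Black, since unstained whole mounts may hide fibers. Then spread the injection, because cardiac neurons are scattered along the nucleus. The mouse recipe reported to preserve both health and cardiac labeling is a tenfold dilution, for you 2 × 10¹² vg/ml, with 50 nl at each of three sites about 300 µm apart. Scale the spacing to your species and run a few animals for the full month. Set humane endpoints, follow weight, breathing and activity daily, and go lower if they deteriorate late.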